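Dear colleague,

A standard of comparison misleads when it gets caught up in the events being measured.

Field biologists often decide whether a bat is torpid by asking how far its skin has cooled below the reading taken before its nightly departure. In chilly places, that reading can itself be low, and hours of torpor pass as normal warmth.

Immunologists judge mutant B cells against ordinary ones in the same animal. Vigorous mutants can hold their neighbours back, which widens the gap. One effect is hidden and the other enlarged, both because the standard gave way.

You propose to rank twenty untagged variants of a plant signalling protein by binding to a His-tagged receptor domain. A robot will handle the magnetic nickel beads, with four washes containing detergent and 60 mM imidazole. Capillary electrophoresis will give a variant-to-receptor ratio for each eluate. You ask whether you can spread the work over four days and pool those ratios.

Pooling that way presumes that the receptor peak registers the day's handling while remaining indifferent to the variant. But like the ordinary B cells, the receptor interacts with its test subject, and like the bat's departure reading, it may follow the effect and mask it.

On cobalt beads, bound prey can raise the amount of bait that survives imidazole washing. For your nickel beads that is only a suspicion. If it holds, good binders will have larger denominators, the scores will bunch together, and damaged variants may pass as healthy.

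Four days is fine, but don't rely on recovered receptor to join them, since it could cancel the differences you want. Use one receptor input throughout. Each day, run wild type, receptor alone, and a receptor-free well for every prey at its dose. Export the two peaks separately, subtract background, and pool each variant's amount relative to that day's wild type. Report receptor recovery alongside, and return to your ratios only if it matches receptor alone across replicates.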